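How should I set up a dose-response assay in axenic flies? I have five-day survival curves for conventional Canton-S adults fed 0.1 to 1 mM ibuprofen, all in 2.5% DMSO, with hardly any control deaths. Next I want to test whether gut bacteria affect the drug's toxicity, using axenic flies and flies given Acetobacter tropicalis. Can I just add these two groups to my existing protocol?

Deaths in a feeding assay reflect the solvent as well as the drug, and solvent tolerance can depend on the microbiome. Axenic adults can die within days on 2.5% DMSO while conventional flies look fine, which would falsely suggest that bacteria detoxify ibuprofen. A DMSO-free control would flag this without giving you back a usable curve.

So rebuild the assay at 0.25% DMSO or less for every dose and group, including fresh conventional flies. Your top dose needs 250 µL of 400 mM stock per 100 mL of food. Confirm that it dissolves before filtering, and lower the dose if it does not.

That level rests on one strain and is not proven harmless. Pilot it against DMSO-free food in axenic flies of each sex, on your diet, for five days.

Then include both controls in all three groups. Flies carrying A. tropicalis can fare even worse on the vehicle than axenic flies. If each pair of controls agrees, compare drug effects relative to each group's own vehicle. If not, reduce DMSO and repeat.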